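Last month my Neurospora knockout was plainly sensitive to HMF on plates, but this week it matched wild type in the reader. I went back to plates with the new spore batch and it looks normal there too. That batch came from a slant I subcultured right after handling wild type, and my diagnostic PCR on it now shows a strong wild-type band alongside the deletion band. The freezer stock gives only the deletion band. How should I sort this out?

Your working slant has almost certainly picked up wild type, so go back to the freezer stock. Neurospora conidia become airborne very easily, and either a mixture or a heterokaryon would give both bands and mask the sensitivity. Since the new batch also looks normal on plates, there is no reason yet to blame the reader.

1. Discard the suspect slant and its spores, and set aside all data from that batch. Cleaning it up is not worth the effort when you have a good stock.
2. Start several fresh slants from the freezer stock in a cleaned hood, with no wild type open. Grow them for about two days at 30 °C, then five or so in the light at room temperature. Raise wild type in parallel, handling it separately.
3. Genotype the actual batch you will assay, including wild-type DNA and a no-template control. Use a separate primer pair inside the deleted region, which detects a small wild-type fraction better than a competitive reaction. Growth on hygromycin, if that is your marker, does not prove purity because mixtures grow too.
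4. Run plates and the reader on the same day from the same counted suspensions. Use fresh HMF at last month's concentration and a dose either side, and compare each strain with its own untreated control.

If sensitivity returns in both formats, you are done. If it returns only on plates, there is also a real assay difference, so try a wider dose range in liquid and examine lag time as well as final OD. A knockout can be sensitive on agar yet look normal on both liquid measures, so keep a reproducible plate phenotype and confirm it by complementation on plates.

Should the wild-type band reappear despite careful handling and clean controls, the stock may contain a few wild-type nuclei. Cross it to wild type and genotype single ascospore progeny to get a homokaryon. If a verified pure knockout is no longer sensitive on plates, check the HMF and medium, then test an independent isolate.

From now on, freeze several aliquots, start each experiment from one, and always handle wild type last.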